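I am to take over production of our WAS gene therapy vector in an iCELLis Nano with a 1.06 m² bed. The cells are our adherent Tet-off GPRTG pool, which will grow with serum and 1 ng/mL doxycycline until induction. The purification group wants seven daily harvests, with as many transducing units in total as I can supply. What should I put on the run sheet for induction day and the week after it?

A quick verdict based on the first few titers would probably pick the wrong induction. Emptying and refilling the vessel looks best early, since going without that exchange can cost about a third of the yield through harvest three. But I need seven harvests, and a volume exchange is itself a wash. Leaving it out can sustain output longer and give roughly a quarter more over the week. In cell stacks, rinsing this same pool makes yield lower and more erratic.

Nobody has pinned down why. Washing might dislodge cells, or sudden drug removal might provoke a burst that wears them out. Gentle handling would address only the first, whereas omitting the wash covers both.

My run sheet needs these steps.

1. At induction, I leave the growth medium in the vessel.
2. I switch the feed to doxycycline-free medium and let the drug dilute gradually.
3. I perfuse at about 0.16 mL/cm² per day. For 10,600 cm², that is about 1.7 L daily.
4. I collect seven daily harvests, recording volume, infectious titer and detached cells.
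5. I multiply each titer by its volume and add all seven, without reacting to a slow start.

If purification cuts the request to about three harvests, I should exchange the volume after all.

Is perfusion alone certain to give me more? No. Those fixed-bed fractions come from few comparisons between runs, so my margin could differ. To check it, I could run three beds each way and compare totals at the seventh harvest. For now, the request is for a full week, so I will induce by perfusion with no exchange.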